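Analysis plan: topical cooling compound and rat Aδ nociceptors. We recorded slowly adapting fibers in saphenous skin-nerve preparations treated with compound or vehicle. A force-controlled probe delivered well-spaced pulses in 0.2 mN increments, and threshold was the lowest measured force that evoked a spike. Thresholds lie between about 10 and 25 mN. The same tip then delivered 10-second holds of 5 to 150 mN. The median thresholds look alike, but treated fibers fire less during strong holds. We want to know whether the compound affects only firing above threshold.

A hasty report would declare threshold preserved from the similar medians alone, without showing how large a shift the data allow. That depends on the resolution of the measurement and on the variation between fibers.

Resolution is a problem when thresholds come from von Frey filaments. Neighboring filaments often differ 1.5- to 2.5-fold, so a substantial rise can leave the recorded value unchanged, and a claim of selectivity requires first-spike forces from a continuous, controlled ramp. Here, force was controlled and advanced by 0.2 mN, which is at most about 2% of threshold. Rounding cannot conceal a meaningful shift, so we will analyze the existing thresholds in the usual way.

1. Before formal comparison, we will define a meaningful shift. For this project, it is a treated-to-vehicle threshold ratio below 0.80 or above 1.25.
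2. We will confirm each unit's identity from its waveform and conduction velocity, with treatment labels concealed.
3. We will compare log thresholds using a model that accounts for fibers sharing an animal. Exponentiating the group difference and its limits will give the ratio and its 95% confidence interval.
4. We will analyze spikes per hold against force and treatment, accounting for repeated measurements within fibers and animals.
5. We will compare the fractions responding to holds near threshold, and replot firing against force minus each fiber's threshold. Similar fractions and a persistently shallower treated curve would support reduced gain.

If the threshold interval lies within our bounds and firing is reduced, we will report a selective effect on suprathreshold firing in this fiber class. If the interval crosses a bound, we will report that a meaningful shift has not been excluded. If it lies wholly beyond a bound, we will report a threshold change. None of these outcomes calls for a different threshold stimulus.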